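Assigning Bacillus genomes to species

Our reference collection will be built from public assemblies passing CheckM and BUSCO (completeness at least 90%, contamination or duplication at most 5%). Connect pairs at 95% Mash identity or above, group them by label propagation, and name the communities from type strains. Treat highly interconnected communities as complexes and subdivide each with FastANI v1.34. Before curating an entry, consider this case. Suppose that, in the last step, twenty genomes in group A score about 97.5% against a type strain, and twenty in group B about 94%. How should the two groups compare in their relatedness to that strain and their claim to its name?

Sequence can first be lost or added during assembly. The filters allow roughly 10% to be missing and 5% to be foreign, but FastANI averages identity over matching fragments. Missing regions and unrelated contaminants therefore mainly reduce the aligned fraction. Even 5% contamination from a relative ten points more distant would shift identity by only about half a point.

Mash then reduces each genome to a sketch, and its approximation could misplace pairs near 95%, with label propagation carrying that error into the communities. However, these steps only determine which genomes are compared. Both groups reached the final comparison, where identity is recalculated from the assemblies.

FastANI is itself approximate and leaves unshared sequence, including many plasmids, out of the score. At these identities it generally differs from full alignment by roughly a few tenths of a point. Group B would need a systematic one-point error to reach 95%, group A would need 2.5 points to fall to it, and reversing their order would take more than 3.5. Such errors are unlikely.

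Group A is therefore more closely related to the type strain and, lying above the usual 95–96% boundary, has a sound claim to its name, provided no other type strain in the complex matches better. Group B is a close relative outside that species under this criterion. It should take the name of another type strain that it matches above the threshold, or remain Bacillus sp. within the complex.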